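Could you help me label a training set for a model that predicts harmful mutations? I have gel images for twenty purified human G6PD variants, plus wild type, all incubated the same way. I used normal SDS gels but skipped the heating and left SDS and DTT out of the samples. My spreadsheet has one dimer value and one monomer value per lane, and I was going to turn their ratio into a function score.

Remeasure the images first, because that ratio could teach your model backwards. Working G6PD falls to roughly 70% monomer on these gels, while severe variants with faulty structural NADP+ binding linger as slow dimer.

Record top, middle and bottom dimer and monomer separately, dividing each background-corrected value by their sum. Label increased top dimer with decreased monomer, relative to wild type, as a suspected defect. Leave normal patterns unresolved. Laboratories have had mixed results with this, so test the labels against measured activity before training.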